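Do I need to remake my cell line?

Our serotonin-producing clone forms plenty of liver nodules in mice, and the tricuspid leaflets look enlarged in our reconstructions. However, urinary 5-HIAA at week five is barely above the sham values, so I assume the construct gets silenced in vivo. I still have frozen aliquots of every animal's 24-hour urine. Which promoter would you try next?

**Accepted answer:** Your clone may be fine. A mouse can develop serotonin-driven valve disease with little change in 5-HIAA, possibly because the surplus leaves through other metabolic routes.

Thaw those aliquots, spin and acidify them, and quantify unconjugated serotonin by HPLC with electrochemical detection. Divide each result (nmol/L) by that sample's creatinine (mmol/L) and take the natural log. A working model can show a severalfold higher ratio than shams.

Not every lab sees this pattern, so test whether your values rise with right-sided valve volume before deciding about recloning.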